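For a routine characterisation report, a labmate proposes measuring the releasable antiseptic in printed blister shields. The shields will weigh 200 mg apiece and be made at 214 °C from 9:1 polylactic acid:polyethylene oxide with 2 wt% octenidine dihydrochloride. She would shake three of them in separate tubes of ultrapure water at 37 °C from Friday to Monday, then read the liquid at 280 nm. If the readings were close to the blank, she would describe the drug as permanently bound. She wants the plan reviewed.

Add tubes containing 2 wt% Tween 20, and take the releasable amount from those. This surfactant brings nearly all the octenidine out of this printed blend within three days, whereas water brings out almost none. A reading near the blank in water would therefore give her no grounds for calling the drug permanently bound.

She should make the solution from 20 g of Tween 20 and 980 g of water. She also needs a third set of tubes holding something relevant to a broken blister, such as simulated wound fluid. Culture media release no more than about a tenth from such prints, and it is uncertain whether the Tween value carries over to wounds.

Each weighed shield should be shaken in 20 mL of its assigned liquid for 72 hours at 37 °C. Her 280 nm assay can stay, with standards prepared in all three liquids and drug-free shields soaked as blanks. The released fraction is concentration × volume / drug load, with a correction for anything withdrawn early. The load is 4 mg for a 200 mg shield.

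Good release in Tween alone is the expected outcome and confirms the choice. Good release in both Tween and water would let her keep water. Poor release in both would call for extracting the used shields, to tell drug that stayed behind from drug that was lost.

If her report is to claim sink conditions, meaning that there was ample liquid to dissolve the drug, she must first heat some drug to imitate printing and find its solubility in each liquid at 37 °C. The volume must be at least 3 × load / solubility, so her tubes require 0.6 mg/mL or more. Where they fall short, she should begin by trying more liquid. Where they pass but release remains low, she should examine the polymer.

The plan should go forward with the Tween and wound-fluid tubes added.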